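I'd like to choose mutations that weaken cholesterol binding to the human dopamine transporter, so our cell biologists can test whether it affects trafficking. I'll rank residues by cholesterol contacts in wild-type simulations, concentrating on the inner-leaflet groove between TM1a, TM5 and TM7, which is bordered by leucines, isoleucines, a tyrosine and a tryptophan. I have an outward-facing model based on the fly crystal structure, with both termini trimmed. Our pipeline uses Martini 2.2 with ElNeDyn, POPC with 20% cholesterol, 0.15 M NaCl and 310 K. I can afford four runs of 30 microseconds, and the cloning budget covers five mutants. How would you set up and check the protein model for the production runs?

The groove you care about is walled by bulky side chains, and your five mutants will be chosen by which of those touch cholesterol. The model therefore has to get both the helix positions and the side-chain directions right.

The fly template is a reasonable start, since it is a close relative with cholesterol bound at this site. Trimming the termini matters for trafficking but much less for local contacts, provided the cut ends are neutral. Your membrane is simple but adequate for ranking, and 120 microseconds should allow repeated cholesterol visits, although slow exchange will blur close ranks.

The elastic network will prevent TM1a from swinging out. That would spoil a study of the transport cycle, but you want binding to the outward-facing state, so holding the backbone is useful.

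What does the network leave free? ElNeDyn was designed to preserve the folds and overall motions of soluble proteins, and its springs connect only backbone beads. Standard Martini 2.2 does little to control which way a side chain points around that backbone. This hardly matters for overall shape, but here the leucines, isoleucines and aromatic rings form the binding surface itself.

Those sticky hydrophobic beads could swivel into the groove and plug it, or turn outward and collect contacts they should not have. Backbone RMSD would look excellent throughout, and all four runs could agree, because they share the same fault. Longer sampling would not repair the ranking.

I would keep ElNeDyn, build it from the outward-facing model with neutral ends and the groove in its cholesterol-bound shape, and add side-chain orientation restraints of the scFix kind. Before production, make one check by comparing a short coarse-grained run with a few hundred nanoseconds of cholesterol-bound atomistic simulation, mapped to beads. Look at groove width and the orientations of the lining side chains, and adjust the restraints until they agree. I am fairly sure this is worth the small cost, although the distortion remains a risk I have inferred, and contacts will only nominate mutations that might weaken binding.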